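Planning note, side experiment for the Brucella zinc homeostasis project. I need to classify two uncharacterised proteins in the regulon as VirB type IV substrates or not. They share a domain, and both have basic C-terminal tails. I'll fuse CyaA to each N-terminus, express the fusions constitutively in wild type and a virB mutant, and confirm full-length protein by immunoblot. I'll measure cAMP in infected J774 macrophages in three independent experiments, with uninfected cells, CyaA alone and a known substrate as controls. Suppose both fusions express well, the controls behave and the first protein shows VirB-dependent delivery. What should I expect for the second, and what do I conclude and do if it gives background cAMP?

Let's ask how much the first protein tells us about the second. A shared domain suggests related function, but export usually depends on terminal signals and sometimes on chaperones, which relatives need not share. Basic C-terminal tails fit the pattern of some type IV substrates, yet they also occur on many proteins that stay inside the bacterium. Membership of a zinc regulon adds little. The first result therefore raises the odds for the second, but background cAMP would be no surprise.

Suppose we see that background. The immunoblot argues against failed expression or gross degradation, and the constitutive promoter removes dependence on zinc for transcription. The known substrate and the first protein show that infection, VirB and the cAMP assay all work. Three experiments make a one-off failure unlikely. The virB mutant's poor intracellular survival could exaggerate the apparent dependence of a positive, but it cannot explain a negative in wild type.

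What remains is specific to this fusion. We have put roughly 400 residues of cyclase on the N-terminus, which leaves the tail free but assumes that the tail is the signal. From memory, some Brucella substrates need their N-terminal region for delivery, so that assumption is unsafe here. The tag could also disrupt folding or chaperone binding, or delivery could fall below detection. A full-length band excludes none of these, and success with the first protein only shows that the first protein tolerates the tag. Repeating the same construct would reproduce the same blind spot.

Since our purpose is classification, that gap matters, and one more construct addresses its most testable part. We should run the experiment as designed, with no firm expectation for the second protein. If it gives background, calling it a non-substrate would risk a false negative, so we record it as unresolved and test CyaA on its C-terminus with the same controls. VirB-dependent cAMP would then support substrate status. If both orientations are negative, we report no detectable translocation under these conditions and return to the zinc work.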